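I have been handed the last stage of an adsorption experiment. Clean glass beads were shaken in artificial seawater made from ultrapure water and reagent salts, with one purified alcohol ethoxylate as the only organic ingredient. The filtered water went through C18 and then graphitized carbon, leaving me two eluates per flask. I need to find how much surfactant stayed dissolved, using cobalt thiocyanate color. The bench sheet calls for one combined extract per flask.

Combining eluates is routine, but it can spoil dye assays when surfactant classes are mixed: anionics mask cationics, and cationics exaggerate nonionics. With natural seawater, I would assay each extract separately and sum afterwards. These flasks, however, contain a single nonionic surfactant. Both cartridges hold the same compound, and there is no cationic to add false color. I will follow the sheet, combining, drying and redissolving the eluates in a measured volume. Then I will read the extract against ethoxylate standards, subtract the blank and scale to the original sample volume.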